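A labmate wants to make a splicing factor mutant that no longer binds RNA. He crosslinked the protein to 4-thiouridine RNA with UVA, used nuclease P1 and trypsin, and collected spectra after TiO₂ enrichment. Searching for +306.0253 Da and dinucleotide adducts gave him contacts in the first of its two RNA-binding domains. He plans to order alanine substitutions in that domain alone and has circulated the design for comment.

The order should wait until he searches again with +385.9916 Da added. This is the same crosslinked nucleotide with a second phosphate. Although P1 produces 5′-monophosphates, that form can be the most frequent, and his dinucleotide masses cannot capture it. Contacts in the other domain could therefore be sitting among his unassigned spectra. Its prevalence is not well established, so he should count it himself. To exclude equal-mass phosphopeptides, he should check fragment ions and confirm that the new matches survive lambda phosphatase. He can then choose residues from the fuller map.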